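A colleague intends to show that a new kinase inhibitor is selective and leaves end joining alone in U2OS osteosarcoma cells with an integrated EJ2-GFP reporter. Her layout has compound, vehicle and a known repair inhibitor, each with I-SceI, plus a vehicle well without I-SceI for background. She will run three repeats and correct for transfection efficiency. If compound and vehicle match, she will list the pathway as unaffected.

The layout needs one more condition, which is her compound without I-SceI. A drug can turn reporter cells green by itself, and those extra cells can fill the gap left by reduced repair. Birabresib produces such nuclease-independent fluorescence in U251 EJ2-GFP cells. This isn't established for other drugs or lines, but she cannot assume that an untested compound leaves background alone.

Her existing controls would miss it, because neither the background well nor the known inhibitor contains her compound. Three repeats would reproduce any added fluorescence, and transfection correction would not remove it.

She should run compound and vehicle side by side without nuclease, at the same concentration and for the same time as the main assay, and compare GFP-positive percentages. Matching backgrounds let her analysis go ahead. An increase that is substantial beside her normal I-SceI signal makes it confounded. In that event, she can use pre-cut, non-replicating reporter plasmids, normalized to a transfection marker and to wild-type fluorescent protein plasmids delivered in parallel under each treatment. I would approve the plan once the missing wells are added.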